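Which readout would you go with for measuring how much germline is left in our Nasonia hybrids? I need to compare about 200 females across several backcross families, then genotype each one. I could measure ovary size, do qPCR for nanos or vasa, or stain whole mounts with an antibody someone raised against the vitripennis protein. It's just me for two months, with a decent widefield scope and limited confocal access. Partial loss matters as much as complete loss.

I'd use whole mounts, but score all 200 by DAPI on the widefield and keep the antibody for a subset. Nurse cells and egg chambers are recognisable without a marker, and with normally four ovarioles per ovary, you can grade partial loss in each female.

Standardise age and feeding, for example three days old with honey and two days on hosts, because both affect egg production. Freeze each head and thorax in a numbered plate for genotyping. Fix the ovaries in 4% formaldehyde for 20 minutes, wash in PBS with Triton, and stain with 1 µg/ml DAPI. Score total ovarioles, ovarioles containing germline, egg chambers per ovariole and mature eggs, blind to family. Fifteen females a day takes about three working weeks, leaving time for genotyping.

First pilot ten of each parent and some hybrids with both stains. The antibody may bind the other species' protein less well, which would mimic germline loss in a genotype-dependent way. If it works in both, use your confocal time to check whether apparently empty ovarioles retain early germ cells. If DAPI misses many, antibody-stain everything.

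Ovary size mostly reflects mature eggs, so it is only a fallback, though worth photographing as you go. I'd skip qPCR, since these transcripts are loaded into eggs and sequence differences can bias the primers.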